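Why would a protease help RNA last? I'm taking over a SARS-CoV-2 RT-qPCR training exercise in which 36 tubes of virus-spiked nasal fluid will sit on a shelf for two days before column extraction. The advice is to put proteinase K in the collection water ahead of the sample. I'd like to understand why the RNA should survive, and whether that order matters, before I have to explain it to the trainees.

The part I can state firmly is that SARS-CoV-2 RNA in spiked nasal fluid holds steady in proteinase K water for three days at room temperature. The reason is unsettled. Nasal secretions carry RNases, and proteinase K digests RNases, so that is one possible explanation. Alternatively, intact virions and dilution may be enough, in which case early enzyme would protect no better than late enzyme.

The order matters under either explanation, because having the enzyme inside lets us digest and heat without lifting a cap. It is also easy to arrange, since dilute proteinase K remains active in plain water on a shelf for more than two weeks.

Heating leaves cultured virus with no detectable infectivity, but that is unvalidated for nasal fluid, so the trainees will treat our tubes as infectious pending local confirmation.

I'll dispense 1 mL of 0.4 mg/mL proteinase K in water before any sample goes in. On day two, we'll heat the capped tubes under containment for 30 minutes at 37°C and 30 minutes at 75°C, then extract 140 μL and elute in 40 μL.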